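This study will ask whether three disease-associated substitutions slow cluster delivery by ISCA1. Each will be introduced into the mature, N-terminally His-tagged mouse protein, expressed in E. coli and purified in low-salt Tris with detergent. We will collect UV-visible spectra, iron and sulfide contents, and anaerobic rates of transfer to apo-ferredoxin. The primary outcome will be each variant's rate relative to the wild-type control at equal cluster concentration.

Most people would first purify everything anaerobically, but that can precipitate our wild-type control. We will prepare it in air, where it stays almost fully loaded, and verify loading and transfer, on which labs' results conflict.

Air is only our first bet for the variants, so we will purify half of each pellet each way under matched conditions. Spectra come first, since air can change a cluster that stays bound. Differing spectra will mean using anaerobic material, and matching spectra will mean choosing the better recovery of soluble, loaded protein. If only air works, we will confirm cluster type by whole-cell Mössbauer spectroscopy before comparing rates.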